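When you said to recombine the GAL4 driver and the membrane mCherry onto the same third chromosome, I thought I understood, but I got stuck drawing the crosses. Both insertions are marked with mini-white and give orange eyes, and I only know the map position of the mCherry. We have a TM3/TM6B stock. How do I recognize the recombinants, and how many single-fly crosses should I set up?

Look for darker eyes, since two copies of mini-white usually give deeper orange or red, then confirm by fluorescence. I'd set up about 20 single-male crosses from the darkest candidates. Keep everything in a white mutant background.

1. Cross the GAL4 stock to the mCherry stock and collect virgin GAL4/mCherry daughters without balancers. You need females here because males don't recombine.
2. Cross 10 to 15 of these virgins to TM3/TM6B males. Their sons will have white eyes (neither insertion), orange eyes (one) or darker eyes (both). Compare males of the same age, because the color deepens over several days.
3. Cross each dark-eyed male to three or four TM3/TM6B virgins in his own vial.
4. From each vial, intercross pigmented offspring carrying the same balancer to establish a stock. TM6B is handy because you can score Tubby in larvae and pupae. Keep two or three independent, confirmed lines.

If the mCherry is UAS-driven, you can take a shortcut at step 2. Only offspring with both insertions will glow in the driver's pattern, so pick fluorescent larvae and raise them, and five to ten males will be plenty. If it has its own promoter, fluorescence only confirms mCherry, so check for GAL4 by PCR or by crossing to UAS-GFP.

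You don't need the GAL4 position, because the white-eyed offspring at step 2 tell you the odds. They are the reciprocal recombinants, and are about as common as the ones you want. Insertions far apart give up to 25% doubles, while those 10 cM apart give about 5%.

If you can't distinguish the eye colors and must pick pigmented males blind, divide three by the white-eyed fraction for roughly a 95% chance of getting at least one. That means 30 crosses if 10% are white. If you see no white eyes among several hundred flies, the insertions are probably very close, and using a different mCherry insertion will be quicker.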